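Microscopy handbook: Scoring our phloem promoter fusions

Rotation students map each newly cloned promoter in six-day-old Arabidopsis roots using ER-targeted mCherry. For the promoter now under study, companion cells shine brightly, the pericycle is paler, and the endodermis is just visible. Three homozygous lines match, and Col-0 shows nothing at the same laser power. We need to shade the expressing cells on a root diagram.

The usual practice is to shade everything brighter than Col-0, but this construct may also make free mCherry that enters neighbors through plasmodesmata, equally in every line.

1. Image thin sections through pericycle and endodermal nuclei, exposing for those cells, so their internal pattern is visible.
2. Shade cells with a network and a ring around a dark nucleus, because ER protein generally stays put.
3. Label cells with only nuclear and cytoplasmic signal as probable recipients, because free protein travels. Weak expression there remains possible.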